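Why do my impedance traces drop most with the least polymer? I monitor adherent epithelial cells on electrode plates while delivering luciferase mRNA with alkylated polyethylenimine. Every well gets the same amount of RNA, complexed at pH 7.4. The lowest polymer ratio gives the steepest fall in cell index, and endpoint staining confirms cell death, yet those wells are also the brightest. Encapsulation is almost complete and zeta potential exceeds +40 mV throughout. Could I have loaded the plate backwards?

Your plate may well be right. These carriers can need more polymer to stay dispersed than to capture RNA, so a lean mixture can clump while passing both of your checks. Clumps probably sink onto the monolayer and increase its dose, which would explain the light and the damage together.

Make fresh complexes at each ratio, wait your usual interval, and measure their diameters by dynamic light scattering, preferably in medium as well. Look for sizes around a micron or more at the low end.

If you find them, prepare that same composition at pH 7.4 and at about 5.4, where more amines are protonated. Size both and repeat the traces and staining, adding wells with each buffer alone and polymer alone. If acidic mixing shrinks the particles and spares the cells, aggregation is implicated, since the polymer dose has not moved. This does not prove settling, and pH can affect more than size.

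For routine use, try more polymer first, because acidic mixing can cost activity. Judge the dispersed, tolerated options by the function you ultimately need.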